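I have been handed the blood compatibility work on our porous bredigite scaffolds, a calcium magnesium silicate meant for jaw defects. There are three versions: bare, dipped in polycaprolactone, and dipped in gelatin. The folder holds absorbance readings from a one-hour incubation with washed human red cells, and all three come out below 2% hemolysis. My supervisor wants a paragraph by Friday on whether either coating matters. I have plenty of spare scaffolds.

I can't write that paragraph yet. Bredigite dissolves and exchanges ions, so it was still changing the liquid when those tubes were read. Scaffolds that tie at one hour can be tens of percentage points apart after a day. Above all, I need a 24-hour reading with controls that have aged just as long.

1. I will set up separate triplicate tubes of each version for 1 hour and 24 hours, with several donors if possible.
2. Each tube gets 90 mg of scaffold in 0.9 mL of 1% washed red cells in sterile phosphate-buffered saline. That loading is an unvalidated starting point, but it must be the same throughout.
3. Each time gets its own saline negative, water-lysed positive and cell-free scaffold blanks, since cells weaken and ceramics shed particles overnight.
4. I will incubate at 37 °C, pellet the cells, and spin the supernatant again.
5. I will take A as absorbance at 541 nm minus that at 700 nm, less the matching blank.
6. With controls from the same time, hemolysis (%) = 100 × (A_sample − A_negative)/(A_positive − A_negative).

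I will report both times and judge the coatings on the later one. Below 2% conventionally counts as non-hemolytic and above 5% as hemolytic, though those limits were meant for short tests.

What could fool me? If the saline tubes lyse appreciably, I need fresher cells. If everything lyses almost completely, I need less scaffold or an intermediate time. A coating that binds hemoglobin could look protective, so I will also leave scaffolds in dilute lysate for 24 hours and look for lost signal. I will record pH as a clue to the cause.

Evidence for late divergence is thin, so my tubes must settle it for bredigite. They probably exaggerate what happens in a jaw. For now, I can only write, "No hemolysis was detected at one hour."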